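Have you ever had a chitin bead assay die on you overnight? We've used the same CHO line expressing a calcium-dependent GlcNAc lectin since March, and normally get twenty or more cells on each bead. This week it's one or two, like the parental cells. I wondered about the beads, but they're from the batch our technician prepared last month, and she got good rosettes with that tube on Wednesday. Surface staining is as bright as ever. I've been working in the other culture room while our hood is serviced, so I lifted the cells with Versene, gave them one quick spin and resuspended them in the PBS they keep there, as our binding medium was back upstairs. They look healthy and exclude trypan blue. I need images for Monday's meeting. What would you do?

Your lectin is most likely short of calcium. Versene strips it, one spin leaves some EDTA behind, and that PBS is probably calcium-free. Antibody staining can stay bright regardless.

- Fetch your binding medium, wash the cells twice and give them 15 to 30 minutes in it before adding beads washed in the same medium.
- Alternatively, use HEPES-buffered saline with 2 mM calcium chloride and 0.1% BSA. Avoid spiking the PBS, since calcium phosphate can precipitate.
- Run parental cells and a 5 mM EDTA tube alongside. Rosettes that return only with free calcium confirm the cause and give you controls for Monday.

If binding stays poor, lift a fresh flask and run it beside your technician with her solutions. Take your images as soon as you have rosettes.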